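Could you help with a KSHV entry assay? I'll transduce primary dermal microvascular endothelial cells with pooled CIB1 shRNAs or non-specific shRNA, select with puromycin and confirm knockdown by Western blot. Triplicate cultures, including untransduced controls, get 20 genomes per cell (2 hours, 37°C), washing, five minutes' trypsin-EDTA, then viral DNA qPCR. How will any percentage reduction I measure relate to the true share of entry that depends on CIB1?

The measured reduction equals the CIB1-dependent share only if knockdown abolishes CIB1 function, the signal comes solely from internalised virus, and the cultures otherwise match.

Transduction and puromycin effects should largely cancel against the non-specific shRNA, making it the proper denominator. Cell recovery may not cancel, because CIB1 supports endothelial adhesion and proliferation. Recovering 20% fewer cells would mimic a 20% entry defect per well. Normalising viral genomes to a single-copy host gene removes most of this error.

Surface virus that survives trypsin adds to both readings, and an additive background does not cancel in a ratio. If it were 10% of the control signal, a true 60% reduction would read as 54%. Washing and trypsin should keep this modest, and cells exposed at 4°C and then trypsinised would measure it.

Residual CIB1 probably matters more, since selection ensures drug resistance without ensuring complete silencing. As a rough illustration, if 70% of entry required CIB1 and knockdown removed 80% of that activity, entry would fall by 56%. The remaining protein could support disproportionately more entry, so dividing by the Western blot knockdown fraction is not a valid correction.

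The per-cell reduction against non-specific shRNA will therefore most likely be a reasonable but conservative estimate of CIB1-dependent internalisation at this dose and time. It is not a strict lower bound unless off-target effects are excluded, ideally by rescue with shRNA-resistant CIB1, and it describes uptake of genomes, including those that never establish infection.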